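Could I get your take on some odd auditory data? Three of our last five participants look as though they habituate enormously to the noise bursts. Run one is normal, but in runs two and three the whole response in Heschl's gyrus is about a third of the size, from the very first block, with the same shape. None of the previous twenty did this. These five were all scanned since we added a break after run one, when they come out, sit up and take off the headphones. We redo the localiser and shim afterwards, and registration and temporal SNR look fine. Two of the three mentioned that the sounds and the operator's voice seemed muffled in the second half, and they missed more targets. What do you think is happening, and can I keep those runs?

Most likely they were getting less sound after the break, because the headphones or earplugs went back differently. An immediate drop with an unchanged shape, a muffled operator and missed targets all fit that much better than habituation. Look first for a displaced cup or blocked ear tip, then earplugs pushed in deeper, then a kinked tube or loosened connector.

To check, take a colleague through the break routine and try to reproduce the muffling, measuring the output on each side if you can. In the existing data, compare hemispheres and any visual or button-press responses. Preserved responses outside auditory cortex would support a sound problem over drowsiness.

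I'd exclude runs two and three for those three people from the main analysis, and certainly from any habituation analysis. The delivered level and spectrum are unknown, so rescaling won't rescue them. Keep run one, and use the later runs at most for localisation. Check the other two participants' hit rates too, document the exclusions, and report results with and without them.

For the next session, leave the headphones on during the break if possible. Otherwise, refit them and repeat a quick threshold check in each ear once the participant is back in the bore, reseating if it has shifted by more than about 5 dB from the start.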